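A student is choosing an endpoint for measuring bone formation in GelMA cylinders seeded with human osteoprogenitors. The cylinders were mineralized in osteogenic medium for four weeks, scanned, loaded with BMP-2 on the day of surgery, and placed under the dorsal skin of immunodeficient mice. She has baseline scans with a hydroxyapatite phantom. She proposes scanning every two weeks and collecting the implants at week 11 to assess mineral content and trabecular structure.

The schedule follows from what CT detects. Calibrated attenuation gives mineral density, so an implant's mineral content is M = V × D, where V is the volume above a fixed threshold and D is its mean mineral density. Over time, M equals the starting mineral plus what has been deposited minus what has been removed. A late endpoint works if deposition keeps pace with removal.

That condition can fail when a precultured gel goes under the skin with no osteoinductive factor. Limited evidence suggests that its mineral then stays visible for about three weeks and resorbs after about five, which calls for early measurements.

These cylinders, however, received BMP-2 at surgery. It induces bone formation at the site, so mineral can be expected at week 11, and the longer wait gives trabecular bone time to develop.

The student should therefore proceed as planned. She should scan every two weeks with the same threshold and phantom, divide each M by that implant's baseline value, and confirm bone by histology at week 11.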